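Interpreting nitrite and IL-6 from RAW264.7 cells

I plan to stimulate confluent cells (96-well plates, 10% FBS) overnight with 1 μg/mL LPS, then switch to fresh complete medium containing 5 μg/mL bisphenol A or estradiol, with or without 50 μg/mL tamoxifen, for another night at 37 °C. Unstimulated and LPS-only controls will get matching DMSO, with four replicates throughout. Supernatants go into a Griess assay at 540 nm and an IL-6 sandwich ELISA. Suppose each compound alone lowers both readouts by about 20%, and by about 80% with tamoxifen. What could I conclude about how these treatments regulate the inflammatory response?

Consider what the macrophages experience. After a night in LPS, they are crowded, expressing iNOS and secreting IL-6, with nitric oxide already impairing their respiration. The medium change removes the accumulated nitrite and IL-6, so your readouts depend on what they make afterwards. Withdrawing LPS lets that output wane, but existing iNOS keeps working and your LPS-only wells share the decline, so this shouldn't distort the comparison.

Then comes tamoxifen at about 135 μM, far above what estrogen receptors need. As a lipophilic weak base, it enters membranes and lysosomes within minutes and disrupts mitochondria. Cultured cells commonly die at a few tens of micromolar, and binding to 10% serum is unlikely to offset this much. Within hours, many cells will probably round up, leak or detach, contributing nothing for the rest of the night. That could easily explain an 80% fall in both readouts.

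Bisphenol A at 22 μM and estradiol at 18 μM are more tolerable, although losing just a fifth of the cells' activity would explain their effects too.

The likeliest reading of the 80% drop is therefore tamoxifen toxicity, and you couldn't infer synergy or receptor involvement. The 20% drops might be modest suppression if viability holds. First titrate tamoxifen alone on LPS-treated cells, roughly 0.1 to 10 μM, with live/dead counts at harvest. Then repeat at a harmless dose, checking viability in every group. To test receptor involvement, use nanomolar estradiol with about 1 μM fulvestrant, including an antagonist-only group.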